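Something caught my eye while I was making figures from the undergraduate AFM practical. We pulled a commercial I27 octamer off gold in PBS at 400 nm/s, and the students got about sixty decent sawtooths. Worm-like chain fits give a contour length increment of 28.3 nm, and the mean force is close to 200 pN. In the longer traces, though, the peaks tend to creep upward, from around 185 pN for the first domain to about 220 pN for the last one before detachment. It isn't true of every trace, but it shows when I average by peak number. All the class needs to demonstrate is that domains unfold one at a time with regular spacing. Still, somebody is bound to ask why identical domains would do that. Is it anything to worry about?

No, that upward creep is expected for identical domains, and your 28.3 nm increment and roughly 200 pN mean are just what I27 should give at that speed.

Unfolding is a random, thermally activated event that force makes more likely. At the start of a full-length trace, any of eight folded domains can give way, so the first event tends to come early, at a lower force. By the end only one remains, so you wait longer and the force climbs higher before it goes. That effect is worth a few tens of piconewtons. Each unfolding also makes the chain longer and more compliant, which lowers the loading rate and partly offsets the rise. Since individual unfolding forces scatter by about as much as the whole trend, it shows in the average without appearing in every trace.

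For the students, I'd use dice: you wait less time for a six when rolling eight dice than when rolling one, although the dice are identical. In the AFM, waiting longer means pulling harder.

Go ahead with the figures, keeping the detachment peak out of the averages. A suitable caption would be: "Regularly spaced peaks show domains unfolding one at a time. The mean unfolding force rises slightly with peak number because fewer folded domains remain available to unfold."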